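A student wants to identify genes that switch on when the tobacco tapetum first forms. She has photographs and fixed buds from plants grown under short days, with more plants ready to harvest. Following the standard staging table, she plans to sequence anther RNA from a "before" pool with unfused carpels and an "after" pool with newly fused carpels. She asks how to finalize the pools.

1. What must she do first? She should section the fixed buds, score carpels and inner and outer tapetum separately in each, and plot the scores against pistil length.

2. Why could her original pools miss early genes? Carpels close slowly, fusing roughly two days after the inner tapetum appears under short days. Both pools would probably contain tapetum, weakening the contrast.

3. How should she define new pools? She should choose pistil lengths on either side of inner tapetum appearance, checking spare buds in section because the timing may vary with cultivar and conditions.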